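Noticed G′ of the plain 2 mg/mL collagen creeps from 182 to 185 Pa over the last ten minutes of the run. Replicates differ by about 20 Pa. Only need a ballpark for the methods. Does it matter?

No, it doesn't matter. A 3 Pa creep is under 2% and well within the 20 Pa spread between replicates, so the gel has effectively plateaued. Collagen commonly keeps stiffening slightly after the main gelation phase.

Take G′ at the same time point in each run and report the mean, SD and number of gels, or simply "approximately 180 Pa" if this run is typical. Give the temperature, time, strain and frequency alongside it.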